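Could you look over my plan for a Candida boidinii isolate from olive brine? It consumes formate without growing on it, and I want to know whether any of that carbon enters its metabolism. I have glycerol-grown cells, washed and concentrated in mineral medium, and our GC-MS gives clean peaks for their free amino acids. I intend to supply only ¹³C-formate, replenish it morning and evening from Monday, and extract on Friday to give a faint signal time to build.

Free metabolites are continually replaced, so their labelling can fall even while tracer remains plentiful. Oxidising formate supplies only one NADH, whereas assimilation spends both ATP and reducing power. Resting cells probably starve on it, and carbon from their unlabelled biomass then dilutes the pools. Waiting until Friday could turn a weak positive into a negative.

1. Move the main harvest to about 24 hours. This matters most. If you can, add a 2-hour sample to show where label enters and a 72-hour sample to look for loss.
2. Set up replicate labelled suspensions alongside identical ones given ordinary formate.
3. Every 5 to 12 hours, measure the remaining formate and restore it to 30 mM. Calculate consumption as (concentration after the last feed − current concentration) ÷ (elapsed time × cell density). If this falls sharply before your planned harvest, harvest immediately.
4. Quench in 60% methanol at about −27 °C, filter quickly, and extract in hot 75% ethanol.
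5. Correct peak areas for natural isotopes, excluding those of the metabolite's own carbons. Divide each isotopologue's area by the total for that fragment. Labelling is the control's M+0 fraction, meaning the share with no ¹³C, minus the sample's.
6. Keep only fragments whose controls agree with theoretical distributions within 5%. Accept a drop only if it exceeds both that measured error and the scatter among replicates.
7. Inspect serine and methionine first. Label in fragments without the carboxyl carbon supports direct incorporation, while label confined to the carboxyl carbon may be refixed ¹³CO₂.

The schedule comes from limited evidence in Komagataella phaffii, and starvation is an inferred explanation. Your isolate may run faster or slower, so let its consumption rates and the extra samples set the timing of future runs.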